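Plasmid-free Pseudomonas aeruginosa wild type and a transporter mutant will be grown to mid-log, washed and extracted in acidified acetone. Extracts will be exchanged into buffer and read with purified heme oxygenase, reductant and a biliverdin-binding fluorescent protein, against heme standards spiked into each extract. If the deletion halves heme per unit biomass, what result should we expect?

This sensor consumes its target, and probes that act on their subjects can distort results, as when MitoTracker Green lowers the mitochondrial enzyme activity measured after staining. Carried inside bacteria, even uninduced, a heme oxygenase sensor can reverse a mutant's apparent effect, possibly by upsetting heme balance differently in each strain.

That requires contact with living cells. Here the enzyme arrives after extraction has killed them, so it cannot influence how much heme they accumulated. Consumption is simply the readout. Expect the mutant to give about half the wild-type value, and proceed as drafted.

1. Harvest both strains together and record biomass.
2. Read the extracts within the range of the standards.
3. Normalize to biomass and report mutant divided by wild type.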